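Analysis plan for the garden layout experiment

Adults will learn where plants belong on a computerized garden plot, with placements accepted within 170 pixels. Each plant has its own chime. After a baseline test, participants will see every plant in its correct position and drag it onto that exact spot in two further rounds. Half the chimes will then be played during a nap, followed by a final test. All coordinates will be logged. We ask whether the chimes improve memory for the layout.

The primary outcome will be distance from the studied position. That score can hide stabilization when loose training leaves people with their own offset locations and nothing corrects them before cueing. In those designs, movement away from the baseline placement better reflects what a cue presumably preserves. Here, participants restudy the correct positions after baseline, so their baseline responses no longer represent the memories they take into sleep. Ordinary accuracy scoring is appropriate, and we will proceed as follows.

1. For each plant, we will calculate final error as sqrt((x2 − xs)² + (y2 − ys)²), where (x2, y2) is the final placement and (xs, ys) is the studied position. Baseline error will be calculated in the same way from the first test.

2. Before the nap, we will divide each participant's plants into two sets with similar baseline error and randomly choose one for cueing. Baseline performance serves here as a rough guide to item difficulty.

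3. We will subtract each participant's mean cued error from their mean uncued error. A two-sided, one-sample t test will compare these differences with zero, and positive values will indicate better accuracy with cueing. We will report the mean difference in pixels with its 95% confidence interval.

4. To assess wild guesses, we will model final placements as a mixture of a two-dimensional Gaussian centered on the studied position and a uniform density of 1/screen area. Participants will be pooled if individual fits have too few trials. Placements more probably belonging to the Gaussian will count as remembered, and we will compare that proportion between conditions.

5. We will also report the distance between baseline and final placements, for description only. A large movement could simply mean that someone corrected a mistake during restudy, so it will not be interpreted as forgetting.

Our conclusion about the chimes will rest on the accuracy comparison in step 3.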